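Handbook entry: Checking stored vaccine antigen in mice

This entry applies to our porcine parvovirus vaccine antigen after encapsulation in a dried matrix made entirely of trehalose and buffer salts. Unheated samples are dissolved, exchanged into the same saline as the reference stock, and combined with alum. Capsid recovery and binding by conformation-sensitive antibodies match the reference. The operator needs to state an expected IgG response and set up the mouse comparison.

These titers arise when mice respond to capsids delivered on alum, so they reflect both the antigen and whatever accompanies it. Lower IgG is expected when virus comes out of poly(lysine)/poly(glutamate) coacervates, whose leftover chains may mask epitopes or compete for alum. This matrix contains only sugar and salts, and both samples end up in the same saline. Expect a response similar to the reference and use the ordinary comparison.

1. Set an acceptable titer ratio and group size in advance, so that the results cannot influence the standard.
2. Match capsid dose, alum dose, and injection volume, because differences could be mistaken for a storage effect.
3. Randomize mice to stored antigen, reference antigen, or alum alone. The last group defines background, and no polypeptide controls are needed.
4. Bleed all groups on the same schedule and test serial dilutions against native antigen, because a single dilution can saturate.
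5. Divide the stored group's geometric mean titer by the reference value. Accept the material if the lower confidence bound exceeds your margin, since a nonsignificant difference alone cannot show preservation.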